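An average over things that behave differently may describe none of them.

Yeast geneticists catalogue certain RNAs as unstable, but some entries fail the defining test and may be misclassified. That minority puts a dip into the catalogue's average profile of DNA packaging, which confirmed members lack.

In blood vessel cells, the regulator DLC1 blocks activation of a signalling protein, Rho, at the bottom membrane. Whole-cell assays add in active Rho from everywhere else, making DLC1 look idle. In both cases, the picture changes once the parts are measured separately.

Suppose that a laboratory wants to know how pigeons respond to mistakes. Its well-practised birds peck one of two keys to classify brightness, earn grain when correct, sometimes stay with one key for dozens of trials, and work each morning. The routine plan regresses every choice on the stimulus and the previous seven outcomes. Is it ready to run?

Not yet, for it too blends unlike parts. Attentive trials correspond to the confirmed RNAs or the bottom membrane, and single-key stretches to everything else. Those stretches pile up repeated errors. In mice, this can make animals that switch after mistakes seem to repeat them. In pigeons, reversal is a suspicion to check.

The clues are error effects that favour repetition almost equally at every lag, and repetition growing as mistakes accumulate. Since no microscope isolates attention, the main analysis should use a latent-state model, which infers engagement from the choices themselves. Compare one to four states on withheld sessions, keep trials assigned with at least 80% probability, and estimate error effects separately for engaged and disengaged trials.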